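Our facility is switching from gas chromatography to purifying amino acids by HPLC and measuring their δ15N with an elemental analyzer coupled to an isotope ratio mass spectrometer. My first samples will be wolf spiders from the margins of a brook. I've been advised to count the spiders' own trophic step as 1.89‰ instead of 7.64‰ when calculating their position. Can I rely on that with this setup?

Yes, use it as your default. The apparently small step concerns the spiders themselves, so changing instruments won't remove it. Counting it separately raises estimates by about three quarters of a level, offsetting the standard equation's probable underestimate. Its size is still approximate, with a standard deviation of 1.39‰, or nearly 0.2 of a level.

Set β = 3.4f − 8.4(1 − f), where f is algae's share of dietary protein. Then report TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64, carrying that deviation through with your other uncertainties.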